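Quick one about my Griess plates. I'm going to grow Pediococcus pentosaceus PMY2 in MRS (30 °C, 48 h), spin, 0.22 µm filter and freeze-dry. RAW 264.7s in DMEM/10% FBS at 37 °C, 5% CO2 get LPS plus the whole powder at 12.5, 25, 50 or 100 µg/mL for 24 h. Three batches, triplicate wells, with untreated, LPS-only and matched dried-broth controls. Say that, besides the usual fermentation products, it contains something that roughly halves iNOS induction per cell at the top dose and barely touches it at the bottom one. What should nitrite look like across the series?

I'll start with what is actually in the powder. Spent MRS holds roughly 50 mg of solids per mL, so 100 µg/mL is equivalent to only about 0.2% supernatant. Spinning and filtering remove the bacteria, while freeze-drying leaves lactate, much of the acetate, peptides, salts and Tween 80.

Could that kill enough macrophages to mimic inhibition? I'd need to lose something like half of them to match the proposed effect. If a quarter to a third of the powder is lactic acid, the top dose adds roughly 0.3 mM against DMEM's 44 mM bicarbonate. The pH will hardly move, and activated macrophages make far more lactate themselves. I estimate acetate at 0.1 mM, Tween at 2 µg/mL and manganese below 1 µM, so appreciable killing is unlikely. A viability reading on the remaining cells would document that.

Next I wonder about the Griess chemistry. Nitrite can be lost from acidified medium, but these wells stay buffered until the reagent goes in. Broth colour and reducing compounds are diluted about 500-fold, which leaves little to disturb a signal typically in the tens of micromolar.

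Bacterial lipoproteins and cell-wall fragments will pass the filter, and these, like yeast extract, can stimulate macrophages. At this dilution, though, I'd expect them to add little to a strong LPS response, and the dried-broth wells will show the medium's share.

So I expect nitrite to fall with dose: close to LPS-only at 12.5 µg/mL, intermediate at 25 and 50, and roughly half the LPS-induced rise at 100, still well above untreated cells. It needn't be exactly half, because nitrite accumulates over the whole 24 hours and depends on when the inhibition takes hold. With LPS present, the matched broth series should stay roughly flat, near the LPS-only level.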